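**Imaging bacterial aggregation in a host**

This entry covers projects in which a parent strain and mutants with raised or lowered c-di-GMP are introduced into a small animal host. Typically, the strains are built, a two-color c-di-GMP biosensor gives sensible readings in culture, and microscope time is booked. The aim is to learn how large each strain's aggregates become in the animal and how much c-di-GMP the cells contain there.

1. **Prepare a GFP-only and a sensor-only version of each strain, with GFP expressed constitutively.** Sensor expression increases with c-di-GMP, so identical plasmids can affect strains unequally. The strongest inducer may aggregate poorly in the host despite behaving well in culture.
2. **Inoculate separate animals, matching doses and imaging times.** This leaves the construct as the only planned difference. For squid, image at about three hours.
3. **Take every reported area and count from the GFP animals, including zeros.** This is the essential step, because the sensor could reverse the size ranking and no threshold can undo changed behavior. Assign most animals here, as even a hundred per strain may leave differences marginal.
4. **Compare area, number and compactness between each strain's versions.** Begin with the highest-signal strain, since a match in the parent cannot validate a mutant.
5. **Resolve mismatches with an independent label, such as constitutive mCherry.** This shows which construct is the outlier.
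6. **Calculate relative c-di-GMP only for matching strains.** Outline aggregates in the sensor's constitutive channel and use (responsive − background)/(constitutive − background), which adjusts for the amount of labeled material.
7. **Report mismatching strains as not reliably measurable in the host.** Their readings describe disturbed cells. Supply values from culture and from the inoculation medium under inoculation conditions, marked as indirect. Disruption alone does not prove high c-di-GMP.
8. **Test dependence on high c-di-GMP by expressing a heterologous phosphodiesterase.** Rescue relative to an empty-vector control provides evidence that needs no sensor.

Evidence for this disruption is narrow and qualitative. Its magnitude and threshold are unknown, and heavy reporter expression is an untested explanation. Your sensor may be harmless, and it can serve both purposes once every strain passes step 4 in the host.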